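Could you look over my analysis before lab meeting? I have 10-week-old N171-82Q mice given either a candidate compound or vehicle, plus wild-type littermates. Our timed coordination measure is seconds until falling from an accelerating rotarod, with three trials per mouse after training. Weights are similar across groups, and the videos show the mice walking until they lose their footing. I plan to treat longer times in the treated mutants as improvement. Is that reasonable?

The usual approach reads time directly as motor ability, and its flaw appears when losing control can earn a better score. On poles or beams, young N171-82Q mice and BACHD mice aged 2 to 12 months can finish ahead of controls despite being impaired. Sliding, poor braking and escape urgency are suspected, but unproven.

Your clock measures how long a mouse stays on, and your animals walk until they fall. Losing control worsens that score, so your reading is right.

Average the three trials for each animal. Compare vehicle mutants with wild-types to establish the deficit, then compare treated with vehicle mutants, using two-sided tests and accounting for sex. Report the difference, its confidence interval and the fraction of the genotype gap recovered. Longer latencies approaching wild-type values support a benefit.

Should you add a pole or beam later, predict its direction for that age and task, and count errors beside the times. The early finishes are not seen in every laboratory, so check with your own pilot. Your present analysis can go ahead.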